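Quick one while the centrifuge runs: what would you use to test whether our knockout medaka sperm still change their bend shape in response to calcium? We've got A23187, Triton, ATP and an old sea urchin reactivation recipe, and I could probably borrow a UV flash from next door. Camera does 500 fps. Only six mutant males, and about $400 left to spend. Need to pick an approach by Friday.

I'd use Triton extraction and ATP reactivation, which is cheap and tests the axoneme at known calcium levels.

1. Tune the urchin recipe on wild type first, in both EGTA and pCa 4, starting near 0.04% Triton for 30 seconds and 0.2 mM ATP. If only the calcium samples stall, try 50 µM each of ATP and ADP, since higher ATP can stop zebrafish sperm at pCa 4, though medaka may differ.
2. Strip the mutants so you can reuse them, and split each sample among EGTA alone and pCa 6, 5 and 4 at matched pH.
3. Film at 500 fps in BSA-coated chambers alongside wild type, comparing curvature and asymmetry with each male as one replicate.

If reactivation isn't working by Thursday, use about 10 µM A23187 on intact sperm, with and without calcium, plus a DMSO control. Skip the flash unless you need response timing, since caged calcium could swallow your budget.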